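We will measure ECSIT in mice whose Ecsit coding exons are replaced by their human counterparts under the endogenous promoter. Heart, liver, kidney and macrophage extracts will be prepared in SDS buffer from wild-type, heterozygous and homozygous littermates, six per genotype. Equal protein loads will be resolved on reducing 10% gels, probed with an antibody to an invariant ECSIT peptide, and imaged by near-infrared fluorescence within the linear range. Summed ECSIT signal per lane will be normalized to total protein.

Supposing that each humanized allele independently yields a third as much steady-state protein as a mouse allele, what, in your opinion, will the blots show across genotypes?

It helps to follow an ECSIT molecule from the mouse to the membrane. It is made from either allele, and much of it enters mitochondria, loses its targeting sequence and joins the complex I assembly machinery. Any inefficient import or faster turnover of the human protein is already included in your one-third figure, and independence means that the mouse allele doesn't compensate in heterozygotes.

At harvest, the molecule sits through some minutes of ischaemia, or a longer isolation in macrophages. The human form could decay faster during that wait, but it would need to lose a sizeable fraction to shift the ratios, which is unlikely with prompt chilling and lysis. SDS then strips away its partners, unfolds it and largely stops proteolysis, so the amount loaded should reflect what the cell held.

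On the membrane it meets the antibody. Unequal recognition of the two species could mimic a difference in abundance, but your peptide is invariant, and denaturation and reduction remove differences in folding around it. Both forms should bind alike. Small differences in migration or processing won't matter either, because you sum the ECSIT signal within the linear range.

I would therefore expect wild-type, heterozygous and homozygous signals of about 100%, 67% and 33% in each tissue, relative to that tissue's wild type. The two proteins should run close together at roughly 45–50 kDa. If they resolve in heterozygotes, the mouse band should carry about three quarters of the signal and the human band one quarter.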